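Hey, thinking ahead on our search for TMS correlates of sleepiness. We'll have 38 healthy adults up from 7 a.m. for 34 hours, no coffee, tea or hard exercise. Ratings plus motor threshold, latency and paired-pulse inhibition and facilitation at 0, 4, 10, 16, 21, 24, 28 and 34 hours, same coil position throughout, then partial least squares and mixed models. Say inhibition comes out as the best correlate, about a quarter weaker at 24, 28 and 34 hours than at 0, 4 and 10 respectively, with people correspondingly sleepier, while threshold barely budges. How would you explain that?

Motor threshold mainly reflects how readily the pulse excites cortical axons and the corticospinal pathway, which depends heavily on sodium channels. Paired-pulse inhibition measures how much a conditioning pulse suppresses the response to a second one, largely through GABA-A circuits at intervals of a few milliseconds, or GABA-B at around 100 milliseconds. So inhibition can weaken while threshold stays put.

With sessions running around the clock, I'd ask whether circadian phase could be moving both inhibition and sleepiness. But your comparisons are exactly a day apart: 0 and 24 hours are both 7 a.m., 4 and 28 are 11 a.m., and 10 and 34 are 5 p.m. A daily rhythm contributes about equally to both members of each pair. One sleepless night shifts the body clock only slightly, which wouldn't plausibly produce the same 25% drop at all three times. Time of day therefore doesn't explain this pattern.

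I'd read it as an effect of the extra day awake. As sleep pressure builds, people feel sleepier and net intracortical inhibition weakens, tipping motor cortex towards excitation with little change in basic axonal excitability. Reduced GABAergic inhibition is the natural interpretation, and the steady threshold and fixed coil position fit a change in local circuits. Inhibition comes out as your best correlate because it tracks the same accumulating sleep pressure as the ratings. I'd make those three clock-matched pairs the main figure.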